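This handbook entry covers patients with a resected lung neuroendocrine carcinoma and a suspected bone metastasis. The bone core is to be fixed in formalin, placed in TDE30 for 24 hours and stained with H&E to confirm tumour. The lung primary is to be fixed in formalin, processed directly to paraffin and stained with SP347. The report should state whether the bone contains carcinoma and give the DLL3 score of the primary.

The usual approach is to read DLL3 at face value once the run controls pass, and its flaw is that those controls say nothing about acid damage to the specimen. In formalin-fixed cell blocks, 24–48 hours in TDE30 weakens true staining. It can also give false membranous staining, though support for that goes no further than one cell line, judged without quantification.

That concern requires the DLL3 section to come from decalcified material. Here it comes from the lung primary, which receives no acid, and the bone supplies morphology alone. The ordinary procedure is therefore correct.

1. Confirm the identity and processing record of each block, so that each stain is cut from the intended specimen.
2. Examine the bone H&E for carcinoma. This answers the question about spread and does not depend on DLL3 preservation.
3. Choose a block of the primary with ample viable tumour, because necrotic and crushed areas are difficult to interpret.
4. Stain it with SP347, alongside the routine positive control and a negative reagent control. These show that the run worked and reveal any detection background.
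5. Record the percentage of stained tumour cells, their intensity and the pattern. Expect granular cytoplasmic staining in positive cells, and remember that genuine DLL3 also occurs on the membrane.
6. Apply the laboratory's normal criteria to every result, including weak, negative and membranous ones. The acid bath used for another specimen cannot have altered this section.
7. Name the specimen behind each finding, so that the clinician knows that the score describes the lung tumour.

No change of decalcifier or additional processing control is needed for this purpose. When the routine controls pass, sign out the bone diagnosis and the primary's DLL3 score as usual.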